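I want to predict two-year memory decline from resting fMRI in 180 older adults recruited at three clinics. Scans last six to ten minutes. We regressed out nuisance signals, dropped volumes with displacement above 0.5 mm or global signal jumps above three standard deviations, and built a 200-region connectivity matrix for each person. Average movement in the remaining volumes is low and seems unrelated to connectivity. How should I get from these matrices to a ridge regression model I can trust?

First find out whether the matrices depend on how much data each person lost. Your movement average leaves out the worst frames and says nothing about how many were dropped. Someone who lost half a scan can look still yet have noisy or biased connectivity. If those people also decline faster, your model could learn data loss.

1. Set the memory scores aside. Tabulate mean displacement over retained frames, number of scrubbed frames and proportion retained for everyone.

2. Within each clinic, correlate each of the three measures with every connection across participants. Pooling would mix in clinic differences.

3. Shuffle each measure among that clinic's participants many times and repeat the correlations to obtain a null distribution. Scale the observed and null histograms to sum to one, using identical bins, and add up the smaller value in each bin. Aim for an overlap above 95% on all three measures. A pass on displacement cannot make up for failing either of the others.

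4. After any failure, reconsider denoising and inspect individuals, whose connectivity values should peak near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures, motion above Q3 + 3 × IQR and retention below Q1 − 3 × IQR, using your sample's quartiles and interquartile range. Judge loss by proportion, since counts penalise your longer scans.

5. Rerun all three checks. If one still fails, consider removing the lowest-retention participants singly, stopping when all pass. If that takes many people, change the denoising instead.

6. Freeze these decisions and record every overlap before and after exclusions. Then fit the ridge model, tuning its penalty within nested cross-validation.

The 95% cutoff is a convention, and passing has not been shown to guarantee unbiased behavioural predictions. Check whether your held-out predictions track proportion retained.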